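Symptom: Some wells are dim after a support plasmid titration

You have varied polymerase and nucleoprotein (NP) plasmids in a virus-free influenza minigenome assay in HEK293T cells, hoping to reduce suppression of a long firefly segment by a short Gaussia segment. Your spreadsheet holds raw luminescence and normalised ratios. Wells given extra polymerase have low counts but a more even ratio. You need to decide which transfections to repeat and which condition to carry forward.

Readings like these can arise when polymerase goes up and NP does not. Expression falls, especially from the long segment, and a steep loss in the firefly-only reference wells pushes the normalised ratio upward. The transfection may have worked perfectly. NP could have become scarce relative to polymerase, though that is unconfirmed and limiting host factors are also possible.

1. Check technical quality before discarding anything. Use baseline wells from the same run, agreement among replicates and, ideally, a reporter that does not need viral polymerase. Do not use the Gaussia segment, which is itself a competitor affected by the treatment.
2. Complete the design. You need baseline, added NP, added polymerase, and all four support plasmids scaled up together, with total DNA matched.
3. Make sure that each condition has firefly-only, Gaussia-only and dual-reporter wells.
4. Find the change in output by dividing each raw value by its baseline counterpart.
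5. Find the balance from R = (F dual / G dual) / (F single / G single), taking the firefly (F) and Gaussia (G) values from one condition. Below one, Gaussia is winning.
6. Trace any rise in R to the four underlying values. Distrust R if firefly is close to background.
7. Carry a condition forward as a rescue only if its dual-reporter wells give more raw firefly than baseline dual-reporter wells. The combined increase of polymerase and NP is the best candidate, even if NP by itself did nothing.
8. Base future acceptance ranges on repeated pilots at your doses. Never multiply baseline counts by the change in R to forecast a signal.

Repeat wells that fail the technical checks, and keep reproducibly dim wells as results. This pattern is known from a single system, so use your pilots to check whether it holds with your plasmid proportions, reporter lengths, untranslated regions and cells.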